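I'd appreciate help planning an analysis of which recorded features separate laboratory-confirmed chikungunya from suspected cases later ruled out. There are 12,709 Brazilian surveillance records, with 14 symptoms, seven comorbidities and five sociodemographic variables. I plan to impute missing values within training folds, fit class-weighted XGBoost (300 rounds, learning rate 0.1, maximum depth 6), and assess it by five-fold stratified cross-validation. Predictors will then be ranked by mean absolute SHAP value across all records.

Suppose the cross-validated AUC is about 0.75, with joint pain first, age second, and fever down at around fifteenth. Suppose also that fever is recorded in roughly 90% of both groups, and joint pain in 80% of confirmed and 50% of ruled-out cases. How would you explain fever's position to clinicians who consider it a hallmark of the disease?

Let's start with who gets onto our whiteboard. Everyone here was already suspected of having chikungunya, and fever is one of the main reasons for that suspicion. The ruled-out group probably includes many people with dengue and other febrile illnesses. For fever, we divide 90% by 90% and get a likelihood ratio of 1. For joint pain, we get 1.6 when present and 0.4 when absent, a fourfold difference in odds.

Now we ask whether our handling of the records could have buried a real signal. Imputation fills gaps, but it can also pull the groups together. To hide a contrast like that for joint pain, we would need extensive missingness that differed by outcome. We can tabulate the blanks, but the recorded frequencies already match, so we have little reason to blame this step. Class weighting mainly shifts the baseline log odds and gives us no particular reason to lose fever.

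Next comes the averaging. Mean absolute SHAP reflects both how far a feature moves predictions and how many patients it moves, so a strong effect confined to the 10% without fever could look modest. However, that minority is equally common in both groups. We would need opposing subgroup effects that nearly cancel, which is possible but unlikely. Deep trees also assign a little credit to noise, so we shouldn't distinguish fifteenth from twelfth or twentieth.

We can therefore tell the clinicians: "Fever is a hallmark, and about nine in ten of our confirmed patients had it. So did nine in ten of those ruled out. It helps us decide whom to suspect, but adds little once we suspect them. Joint pain separates these patients better." We should show those percentages beside the ranking, and add that an AUC of 0.75 means moderate discrimination, which cannot replace laboratory confirmation.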